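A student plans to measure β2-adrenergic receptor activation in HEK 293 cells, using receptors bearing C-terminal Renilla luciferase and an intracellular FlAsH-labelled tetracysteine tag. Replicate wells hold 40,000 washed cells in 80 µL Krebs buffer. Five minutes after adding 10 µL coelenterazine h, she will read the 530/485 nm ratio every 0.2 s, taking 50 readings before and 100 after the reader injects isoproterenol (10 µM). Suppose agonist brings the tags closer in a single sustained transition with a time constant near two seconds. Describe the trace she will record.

Bringing the tags closer increases energy transfer, so the 530/485 ratio should rise. Injection could disturb the light collected, but dilution and changes in liquid height affect both wavelengths similarly and largely cancel in the ratio. Any remaining mixing blip should affect only the first few readings, and could neither imitate nor hide a sustained rise developing over seconds.

She will therefore record a flat 10-second baseline followed by an approximately single-exponential increase. It will be about 63% complete at 2 seconds after injection, 86% at 4 seconds and 95% at 6 seconds. The ratio will then hold at its higher plateau for the rest of the 20-second post-injection recording.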